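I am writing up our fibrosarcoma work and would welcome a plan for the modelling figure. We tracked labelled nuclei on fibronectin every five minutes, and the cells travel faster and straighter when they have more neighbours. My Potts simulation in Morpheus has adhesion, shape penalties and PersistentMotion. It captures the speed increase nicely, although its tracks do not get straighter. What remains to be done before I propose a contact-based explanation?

Rerun every density with ConnectivityConstraint switched on and nothing else altered. Your speed increase could become a decrease. Shape penalties do not hold a cell together, so propulsion can tear it into scraps that move through surrounding cells. Getting faster without getting straighter fits that explanation, and centroid tracks would conceal it.

Alongside the rerun, inspect your densest original simulation with each cell in its own colour. For both versions, count the connected regions of every cell, treating periodic edges as joined, and graph the share of broken cells against density.

Next, test a cell on its own. The constraint forbids some moves and may impair ordinary migration, so retune it against your sparse fields if needed. Try a reasonable spread of propulsion strengths and contact energies, as there is no established safe range.

Now make the decision. If stopping the breakage removes the speed gain, discard that gain as an artefact. If whole cells still accelerate, take out adhesion and the other terms in turn to locate the cause.

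For the figure, show speed and persistence against the density actually seen in each field. Leave out equilibration and use intervals of around 50 Monte Carlo steps so that pixel flicker is not counted as travel. Obtain the persistence time τp by fitting φ·exp(−τ/τp) to C(τ) = ⟨e(t)·e(t+τ)⟩, where e is the unit heading. Skip zero lag and check the fit by eye. Add clustering and neighbour alignment, but do not rely on streams, which wrong models also produce.

If the match fails, film the cell edges for clues. Pulling pseudopods with adhesive tips can raise both speed and persistence, though the evidence is qualitative, comes from one cluster-forming line, and misses cluster loosening at high density. Present any successful mechanism as sufficient, because ruling out soluble factors takes experiments.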